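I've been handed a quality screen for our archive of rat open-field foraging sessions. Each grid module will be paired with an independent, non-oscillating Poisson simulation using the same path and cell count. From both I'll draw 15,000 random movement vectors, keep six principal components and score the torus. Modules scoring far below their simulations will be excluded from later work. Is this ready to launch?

Uneven exploration would be most people's concern, but each simulation follows its own rat's path and so shares any gaps.

I'm less comfortable that the benchmark and the things being judged have different origins yet get only one test condition. Anything whose best condition lies elsewhere will be undersold. I remember that a plasmid can look ordinary when injected into a medaka egg's cytoplasm, yet far outproduce its rival when both go into the yolk. A screen at the customary site would miss it.

Here the customary site is the random draw. It strengthens the torus in plain Poisson simulations and largely removes it from recordings, whose torus appears in their most active vectors. The probable reason is that real activity peaks mark reliable moments in a shared rhythm, whereas simulated peaks are lucky spikes. I'd be throwing out good modules for behaving like real neurons.

So it isn't ready, because random time points aren't a neutral standard. The screen itself must score every recording and simulation twice, on the 15,000 most active vectors and on 15,000 random ones. I'll add a benchmark with all rates multiplied by a shared, rectified sum of cosines, averaging one, at the session's spectral peaks. It should respond to selection as the recording does. I'll run about 20 simulations and draws, calibrate against shuffles, and exclude no module on its random-sample score alone.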